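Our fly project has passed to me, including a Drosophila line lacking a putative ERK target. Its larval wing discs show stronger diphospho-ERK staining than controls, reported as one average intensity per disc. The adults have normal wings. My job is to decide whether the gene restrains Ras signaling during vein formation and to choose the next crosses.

I need to know where that extra signal sits, because a disc average includes cells that never make veins. Also, a target that both relays ERK activity and feeds back on it could, when lost, raise phosphorylation while weakening the response.

Worm gonads offer a warning. Without rskn-1, the loop gains diphospho-ERK, yet activated Ras oocyte defects ease and weak ERK defects worsen. Ras-driven small oocytes are tied to a different region, early pachytene. Feedback is an unproven explanation there, and flies need their own test.

I'll mark the genotypes distinguishably, stain them in one tube, and image one slide with exposure set on controls, scoring vein and intervein territories separately. Most importantly, I'll cross the mutation into a weak rolled (ERK) background and a mild activated Ras background, at matched temperatures. More vein loss in the first and fewer extra veins in the second would mean the gene promotes signaling. Only the opposite pattern would support restraint.

Even a phosphatase annotation wouldn't spare me this work, given that labs still dispute the direction of worm lip-1's germline effect.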